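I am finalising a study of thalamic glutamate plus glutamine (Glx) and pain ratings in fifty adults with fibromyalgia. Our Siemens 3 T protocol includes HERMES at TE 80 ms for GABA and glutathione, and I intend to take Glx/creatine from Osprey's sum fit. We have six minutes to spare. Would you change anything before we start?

Spend those minutes on short-TE PRESS in the same voxel, and make it primary. Avoiding subtraction while keeping every transient does not protect sum Glx. Expect a thalamic between-subject coefficient of variation around 45–70%, against 30–40% from the GABA difference spectrum, plus possible linewidth dependence. Your pain correlation depends on how patients rank, and neither estimate reliably follows the PRESS ordering, whatever scaling you apply.

Other groups' results are mixed, so check each measure's SD/mean, linewidth correlation and agreement with PRESS while blind to the ratings.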